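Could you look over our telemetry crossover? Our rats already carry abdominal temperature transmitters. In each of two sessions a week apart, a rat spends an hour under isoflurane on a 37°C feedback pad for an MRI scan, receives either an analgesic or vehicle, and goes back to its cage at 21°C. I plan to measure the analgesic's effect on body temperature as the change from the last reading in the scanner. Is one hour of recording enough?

Record for longer, and change your reference. Subtracting the scanner reading would credit the analgesic with cooling caused by anesthesia. Isoflurane dilates skin vessels and suppresses heat production, and regulation can lag well behind waking. Once the pad is gone, even vehicle sessions may fall to around 34.5°C at about 45 minutes, then recover over a few hours. That estimate comes from hypertensive rats after minor surgery, so your depth and timing may differ.

1. Pilot vehicle sessions, sampling at least every five minutes and noting the air temperature beside the cages.
2. In both sessions, set the cage half over a 37°C mat for about six hours, letting the rat choose its position.
3. Record for 24 hours, and warm for longer if temperatures sag afterward.
4. Compare drug with vehicle within each rat, using the minimum, time to minimum and time below 36°C.
5. Inspect the absolute values, since two matching sessions can both be hypothermic.

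Warming can mask a drug's own cooling effect, so test that separately in rats that have not just been anesthetized.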